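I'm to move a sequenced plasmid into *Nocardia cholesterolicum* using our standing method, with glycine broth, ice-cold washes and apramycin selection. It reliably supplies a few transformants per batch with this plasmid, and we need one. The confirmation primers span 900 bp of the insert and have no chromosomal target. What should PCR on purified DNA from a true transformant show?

Chilling a clump-prone organism gives me pause, because aggregated cells are probably sheltered from incoming DNA. In this species, cold washes can cause clumping and sharply reduce colony numbers, and room-temperature washes tend to do better.

That may well happen in my tubes. But it affects how many cells acquire the plasmid, and I'm being asked what a successful one contains. Clumping can't change the distance between two primer sites, and our usual few colonies already exceed the one we need.

I'll prepare the cells as we always do, streak out a resistant colony, and extract its DNA. I expect a 900 bp band, with none from the untransformed parent.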